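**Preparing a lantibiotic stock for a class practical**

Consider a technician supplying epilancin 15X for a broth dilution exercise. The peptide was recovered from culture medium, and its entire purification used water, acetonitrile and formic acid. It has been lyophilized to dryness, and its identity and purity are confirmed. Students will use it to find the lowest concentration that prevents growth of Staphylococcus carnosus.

A peptide's history determines its preparation. Epilancins exposed to trifluoroacetic acid retain trifluoroacetate, which can mask much of their potency, and they should be lyophilized at least three times from 2 mM HCl before testing. This sample was purified with formic acid and never acquired that counterion, so the treatment is unnecessary. The technician dissolves it directly in sterile water and measures its concentration. The class then prepares twofold dilutions spanning final concentrations of 20 to 0.01 µM, inoculates them and reads the lowest clear well after 18 hours at 37 °C.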